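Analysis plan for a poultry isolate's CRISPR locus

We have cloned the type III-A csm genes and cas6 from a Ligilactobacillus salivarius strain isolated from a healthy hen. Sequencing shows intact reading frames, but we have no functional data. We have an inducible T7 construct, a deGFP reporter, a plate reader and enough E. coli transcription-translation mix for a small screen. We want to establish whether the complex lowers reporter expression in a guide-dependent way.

**Schedule.** The primary analysis will use reactions in which all plasmids are added simultaneously. This is our most consequential choice. Borrowing the pre-expression step that benefits Cascade could abolish detectable Csm repression and lead us to dismiss a functional locus.

**Guides.** We will target three sites near the 5′ end of the deGFP transcript, because a downstream site alone could miss activity. Their flanks must not pair with the repeat-derived crRNA tag, as such pairing keeps Cas10 inactive. A nontargeting guide will provide the reference, and a template-strand guide will test RNA specificity.

**Measurement.** Reactions of 12 µL will contain 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG from the outset. We will load two 5 µL wells from each and immediately begin a 16-hour read at 29°C.

**Outcome.** After averaging paired wells, we will calculate endpoint relative expression as (targeting − blank)/(nontargeting − blank), where the blank is mix alone. Conditions will be compared by Welch's t-test across three independent experiments. We will report activity if a targeting guide reproducibly lowers expression while the template-strand control remains close to one.

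**Contingencies.** Absent repression will be recorded as inconclusive, and we will try further early sites. We may also express a mature crRNA to bypass Cas6, although this has no proven advantage. We will introduce pre-expression only after comparing it with simultaneous addition using a successful guide and schedule-matched nontargeting controls.

**Limits.** The timing effect is unexplained and has little evidence behind it beyond closely related systems lacking Csm6. Support for the guide preferences is thinner still. A positive result will not tell us whether RNA cleavage or Cas10 DNA cleavage is responsible, or whether the locus is active in the strain itself.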